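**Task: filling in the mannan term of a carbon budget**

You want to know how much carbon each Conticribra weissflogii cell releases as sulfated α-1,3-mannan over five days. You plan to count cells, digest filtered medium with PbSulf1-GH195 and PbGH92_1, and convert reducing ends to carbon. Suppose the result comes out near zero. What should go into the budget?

The signal appears when the enzymes cut mannan and expose reducing ends, so it counts only what they manage to digest. These Polaribacter enzymes can be inactive on this diatom's unpurified medium yet work after enrichment, although the support for that is merely anecdotal. A zero could therefore hide real carbon.

**Possible causes.** Other sulfated glycans could be binding the enzymes. Alternatively, there may be too little substrate, since cultures can be about a thousand times more dilute than a standard 1 mg/mL digest. Neither has been shown to be responsible.

**Remedy.**

1. Apply a measured volume of filtrate to an anion exchanger. Remove other anionic glycans with washes at 0.5–1.2 M NaCl, collect 1.35–2.5 M, and desalt into a small, known volume. This step matters most, as it addresses both possibilities.
2. Prepare sample and buffer tubes, each with and without a pure mannan spike near the smallest level that matters to your budget. Add heat-inactivated controls.
3. Digest with each enzyme at 0.01–0.1 mg/mL in 10 mM MOPS (pH 7.5), 500 mM NaCl and 3.5% sea salts, then run PAHBAH.
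4. Subtract unspiked from spiked readings. Matching gains show that the enzymes work in the sample, while a shortfall shows interference.
5. Digest a dilution series of pure mannan to obtain a calibration and a detection limit.
6. Calculate mannan in the medium as concentration in the desalted fraction × fraction volume / (filtrate volume × 0.8). The 0.8 allows for losing roughly a fifth. Convert the detection limit in the same way.
7. Multiply the five-day increase by the carbon mass fraction of your standard, and divide by the mean cell density.

**What to enter.** With good spike recovery and sufficient sensitivity, enter the value, or enter "not detected" with the limit as an upper bound. If either check fails or was skipped, mark the term inconclusive, enrich further and repeat the spiked digest.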